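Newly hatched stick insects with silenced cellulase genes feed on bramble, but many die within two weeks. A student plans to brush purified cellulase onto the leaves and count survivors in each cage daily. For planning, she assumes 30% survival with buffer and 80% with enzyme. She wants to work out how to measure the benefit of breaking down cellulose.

Start with what a nymph can absorb. Cell walls lock away much of the leaf's protein, whereas painted enzyme is freely available. A dose that is trivial beside total protein can therefore matter beside accessible protein.

Let B be baseline survival, F the gain from eating added protein, and C the further gain from catalysis. Buffer gives B, and active enzyme gives B + F + C. Their difference cannot separate F from C.

An equal mass of verifiably inactive enzyme gives B + F, so active minus inactive isolates C. Mass-matched albumin minus buffer estimates F without any risk of residual cellulase activity. She therefore needs all four groups, with the same wetting agent.

Evidence on F comes from one beetle species, so she should pilot it. Until then, she can assume the midpoint, 55%. For 80% power at two-sided α = 0.05, each group needs

n ≈ 7.85 × [p₁(1−p₁) + p₂(1−p₂)]/(p₁−p₂)².

Survival proportions of 0.30 and 0.55 require 58 nymphs, while 0.30 and 0.45 require 160. With m nymphs per cage and within-cage correlation ρ, she multiplies by 1 + (m−1)ρ. She then tests both contrasts in a Cox model clustered by cage.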